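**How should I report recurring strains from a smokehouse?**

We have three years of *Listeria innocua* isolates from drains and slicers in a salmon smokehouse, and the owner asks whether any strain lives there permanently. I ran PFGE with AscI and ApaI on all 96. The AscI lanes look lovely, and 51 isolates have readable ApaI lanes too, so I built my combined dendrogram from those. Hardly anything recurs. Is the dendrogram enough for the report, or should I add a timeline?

**Best answer:** Put the missing 45 back first. Some *L. innocua* clones consistently give no ApaI pattern, so your dendrogram could be missing every isolate of the smokehouse's main resident.

Recluster all 96 using AscI. Retry each failed digest once with a new plug, beside a strain that ApaI is known to cut. If that control works and your plug cuts only with AscI, name the pulsotype by its AscI pattern plus "ApaI non-typeable". Then draw your timeline, marking those groups as resting on one enzyme, and sequence representatives to check their relatedness.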